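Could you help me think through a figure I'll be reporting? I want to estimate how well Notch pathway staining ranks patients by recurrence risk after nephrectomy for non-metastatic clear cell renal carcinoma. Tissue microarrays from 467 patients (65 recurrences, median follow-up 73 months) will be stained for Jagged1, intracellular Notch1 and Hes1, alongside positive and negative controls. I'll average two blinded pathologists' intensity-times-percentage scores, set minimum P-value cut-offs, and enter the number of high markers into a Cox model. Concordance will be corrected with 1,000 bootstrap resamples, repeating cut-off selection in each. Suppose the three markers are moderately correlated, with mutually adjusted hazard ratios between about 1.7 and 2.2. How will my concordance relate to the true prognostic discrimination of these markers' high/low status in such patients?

The first consideration is how much information a simple count discards. Hazard ratios of 1.7 to 2.2 correspond to log coefficients of about 0.53 to 0.79, so the ideal weights lie within roughly 20% of their midpoint. Even the two weakest markers together, at about 1.06 or more, outweigh the strongest alone. Weighting would therefore never reverse the order of patients with different counts, and would only break ties among those with one or two high markers. Those patients differ in hazard by at most about 1.3-fold, and positive correlation moves more patients into the zero and three groups, where weighting changes nothing. The likely loss in concordance is roughly 0.01 or less. It would become important only if one marker dominated or acted in the opposite direction.

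The second consideration is optimism from choosing three minimum P-value cut-offs with only 65 recurrences. This could inflate apparent concordance by a few hundredths, as a rough estimate. Repeating the selection in every resample, then testing those cut-offs and that model on the original cohort, addresses this source directly. A little optimism may remain, and the selected cut-offs will not be exactly the best ones, but neither effect should be large.

Sampling uncertainty is greater than either the counting loss or the likely residual bias. With 65 events, the standard error of concordance is roughly 0.03 to 0.04, giving a 95% interval of about 0.06 to 0.08 on either side. Estimating three separate weights from those events would add noise that could consume their small theoretical advantage.

The corrected concordance should therefore be a reasonable, approximately unbiased estimate of how well these markers' high/low status ranks recurrence risk in similar patients over this follow-up. Any understatement from equal weighting should be negligible beside the sampling error. The count can be kept, and its corrected concordance reported with a confidence interval and the chosen cut-offs.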